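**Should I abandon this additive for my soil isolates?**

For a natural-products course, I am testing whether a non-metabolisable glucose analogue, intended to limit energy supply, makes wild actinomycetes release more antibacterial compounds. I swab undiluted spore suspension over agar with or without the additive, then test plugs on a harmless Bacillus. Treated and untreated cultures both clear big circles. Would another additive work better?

**Best answer:** Change the inoculum first. Your additive is supposed to imitate hunger, but a thickly swabbed culture probably goes hungry anyway. That can start antibiotic production on the untreated plates and erase the contrast.

Count viable spores for each isolate and spread roughly 1,000 per plate, with and without additive, on equal volumes of agar. Run 10,000 and 100,000 beside them. This advice is borrowed from limited work on ATP-drained Streptomyces, and not every lab sees the effect, so let that series show whether it applies to your isolates.

Sample evenly matched patches on three successive days. Use the density and day at which growth is consistent and untreated circles remain small, going sparser or earlier if necessary, and verify the result in a separate run. Collect dry weights from cellophane-grown cultures too, since the additive may alter growth.

Only discard it after comparing agar and mycelium extracts on one LC-MS system. Cultures with indistinguishable circles can still differ considerably in particular metabolites.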